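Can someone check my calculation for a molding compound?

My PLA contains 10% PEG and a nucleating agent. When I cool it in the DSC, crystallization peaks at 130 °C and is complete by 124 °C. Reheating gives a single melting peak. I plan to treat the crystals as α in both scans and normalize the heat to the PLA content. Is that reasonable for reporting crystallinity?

Best answer: Yes. Form assignment gets tricky when PEG blends crystallize below about 100 °C, where α can be mistaken for α′ and reheating can quietly add some real α′. Your crystallization is over by 124 °C, within the range where PLA gives α with or without PEG, so use α throughout.

Divide the cumulative heat per gram of PLA by Δhα(T) = 45.7 + 0.74T − 0.0011T², with T in °C. That is about 123 J/g at 130 °C. Report the maximum from cooling and mention which calibration you used.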